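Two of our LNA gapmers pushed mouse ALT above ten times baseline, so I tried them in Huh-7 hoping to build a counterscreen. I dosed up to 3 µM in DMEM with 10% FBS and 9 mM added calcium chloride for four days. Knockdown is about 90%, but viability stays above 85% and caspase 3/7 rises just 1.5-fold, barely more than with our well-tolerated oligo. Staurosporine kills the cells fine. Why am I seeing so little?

My best bet is the glucose in your DMEM. It lets Huh-7 cells live on glycolysis and tolerate mitochondrial injury, which appears to contribute to gapmer toxicity. Knockdown only confirms uptake, and staurosporine only shows that the cells can die.

I'd work through these in order:

1. Force reliance on respiration with glucose-free DMEM (low-glucose won't do), 10 mM galactose, 10% FBS and 9 mM added calcium chloride. Repeat all three dose responses alongside glucose medium, reading caspase and viability over days two to five. Normalize to untreated cells in each medium, which must stay healthy. This may not work for every gapmer, so check that both toxic oligos separate from the tolerated one.
2. If they don't, increase delivery, since RNase H1 cleavage of partially matched transcripts and protein binding generally need more oligo than knockdown does. Transfect with Lipofectamine 2000 or RNAiMAX at about 1, 3, 10, 30 and 100 nM, including the tolerated oligo and lipid alone. Measure caspase at 8, 24 and 48 hours, and ATP at 72 hours. Keep the cells subconfluent and correct caspase for cell number.
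3. Try mouse cells if Huh-7 stays quiet, because the off-target transcripts responsible may not have matching sites in humans. Transfected 3T3 or Hepa1-6 cells are good options, with primary mouse hepatocytes as the fallback.

Choose the dose and time that best separate toxic from tolerated oligos, then check more compounds with known mouse outcomes before setting a cutoff. If you get a signal, pretreating with RNase H1 siRNA will tell you whether it depends on that enzyme.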